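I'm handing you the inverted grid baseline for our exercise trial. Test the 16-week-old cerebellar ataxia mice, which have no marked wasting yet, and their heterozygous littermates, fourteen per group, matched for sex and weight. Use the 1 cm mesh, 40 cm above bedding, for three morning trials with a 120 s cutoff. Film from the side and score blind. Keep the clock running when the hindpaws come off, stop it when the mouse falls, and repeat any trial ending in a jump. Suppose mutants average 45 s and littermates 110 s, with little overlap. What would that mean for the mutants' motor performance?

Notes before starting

I'd be looking at a gap of 65 seconds, so any alternative explanation has to be worth something like a minute. The fall from 40 cm takes about 0.3 s, and choosing the release frame on video adds less than a second. Even if the scorer can recognise an ataxic mouse despite the coding, there is hardly any room to shade that endpoint. Body mass can shift hanging time considerably, but the groups are matched for weight and sex, and the mutants aren't markedly wasted.

The cutoff deserves a thought, because a mean of 110 s means many littermates must be reaching 120 s. That truncates their true ability and shrinks the apparent difference, as would any mild impairment in the heterozygotes. Neither could manufacture a deficit. The mutants, meanwhile, have 75 s of headroom and are well off the floor, which suits an exercise trial.

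What about leaving the clock running once the hindpaws come off? An ataxic mouse may miss the wires with its hind feet, end up carrying its whole weight on the forelimbs, and tire early despite normal muscle. That could account for much of the gap. Still, losing foot placement and failing to recover it is itself poor motor performance, which is what I've been asked about. It would only mislead if I relabelled the result as weakness. Stopping at the fall gives both groups the same clear endpoint.

Jumps could make a capable mouse look bad, but those trials are repeated, and the side view should distinguish a push-off from a slip. An occasional misjudged trial would move a fourteen-mouse mean by a couple of seconds, nowhere near enough to separate the distributions.

I'll run the protocol as handed over. With those numbers, I'd be very sure the mutants have a substantial motor impairment on the inverted grid, reflecting coordination, grip and endurance in unspecified proportions, and I'd record it as a usable baseline for the trial.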